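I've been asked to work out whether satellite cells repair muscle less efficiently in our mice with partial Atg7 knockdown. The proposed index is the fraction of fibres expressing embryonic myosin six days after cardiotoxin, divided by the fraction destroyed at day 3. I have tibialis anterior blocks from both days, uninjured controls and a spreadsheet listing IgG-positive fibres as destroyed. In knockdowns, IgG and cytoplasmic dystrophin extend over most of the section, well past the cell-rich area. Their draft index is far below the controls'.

The index is only as good as its denominator. IgG tells me that a membrane opened, and a fibre that resealed would never need replacing. Counting it as destroyed would make normal repair look poor. Cytoplasmic dystrophin doesn't settle this, since it can appear in both leaky and necrotic fibres.

1. I'll image whole sections for IgG, laminin and nuclei, with H&E, embryonic myosin and dystrophin on adjacent sections. I need non-mouse primaries so that endogenous IgG can't pass for internalised protein.
2. I'll derive the IgG threshold and normal size from each genotype's uninjured muscle, because knockdown fibres may start out smaller.
3. I'll reclassify day 3 blind. Positive fibres with normal size and shape, peripheral nuclei and no neighbouring infiltrate go down as leaky. Positive fibres surrounded or invaded by cells, typically small or irregular, are necrotic. Normal-looking negative fibres are undamaged. Regenerating and ambiguous fibres get separate columns.
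4. For each animal, I'll calculate 100 × necrotic fibres / all fibres, and likewise for leaky fibres. I'll also record the infiltrated area and the necrotic density inside it. The knockdowns could still have more necrosis, though high density might also reflect slow clearance.
5. I'll inspect the matching outer region at day 6. Survival should leave full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the sarcolemma. Replacement should leave small, centrally nucleated fibres with embryonic myosin. Loss of IgG alone fits either outcome.
6. If the region survived, I'll rebuild the index from group means, using only the necrotic fraction as the denominator, and see whether any deficit remains.

The case for survival rests on limited work in a different autophagy mutant, so I can't assume it in ours. My two time points also come from different animals, which makes fate an inference. I won't attribute anything to satellite cells until this is done.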